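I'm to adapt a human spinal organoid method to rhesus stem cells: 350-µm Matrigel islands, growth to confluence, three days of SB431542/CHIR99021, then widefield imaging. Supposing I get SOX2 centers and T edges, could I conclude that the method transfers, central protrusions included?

I'd be letting an early achievement vouch for a harder one, which counts everything that stalls between them as a success. Fly larvae short of moulting hormone can manage one moult on extra cholesterol, probably through leftover enzyme activity, and look rescued although they then stall.

Fate patterning is my first moult, and protrusion the development still owed. I could announce a transfer without having made one protrusion.

Human islands induced at confluence mostly form domes, usually with those same markers. For rhesus cells that's only a suspicion, but the stain can't settle it. I'll induce at roughly 50%, 70% and 90% coverage alongside full islands, then take confocal side views on day three, counting only localized outgrowths above a flat base.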